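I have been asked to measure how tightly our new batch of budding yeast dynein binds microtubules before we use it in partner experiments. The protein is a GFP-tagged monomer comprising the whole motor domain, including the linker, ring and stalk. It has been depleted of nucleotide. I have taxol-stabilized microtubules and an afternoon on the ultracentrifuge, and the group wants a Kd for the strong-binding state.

A hasty Kd would be wrong if I counted aggregated motor as bound, so I need a spin without microtubules.

Do I also need a different construct? That question arises when the microtubule-binding domain and part of its stalk are fused to seryl-tRNA synthetase. The junction then sets the alignment of the stalk helices, and starting at Dyn1 3015 instead of 3019 gives the weak register. For an isolated domain, I would graft 3097–3220 onto the synthetase's coiled coil to obtain strong binding.

My protein, however, has its entire stalk attached to its own ring. There is no artificial junction to impose a register, and the nucleotide-free motor binds strongly. I can use it as supplied.

I will clear the stock by centrifugation, then incubate a low, fixed concentration with a series of microtubule concentrations, keeping polymerized tubulin, T, in excess. After pelleting, I will quantify supernatants and pellets, subtract the background, and fit fraction bound = Bmax × T/(Kd + T). I will report that Kd with its uncertainty from replicates.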